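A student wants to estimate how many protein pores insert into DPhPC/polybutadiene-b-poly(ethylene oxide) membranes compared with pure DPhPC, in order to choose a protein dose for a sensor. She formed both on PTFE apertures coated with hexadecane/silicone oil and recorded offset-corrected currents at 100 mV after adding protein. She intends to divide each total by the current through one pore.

Parallel conductances add, so N pores of conductance g give G = G_leak + Ng. Hence N = (G − G_leak)/g, and simple division overcounts by G_leak/g.

A shared coating does not equalize that error. Hybrids reportedly leak with silicone oil, whereas DPhPC seals, so leakage could masquerade as better insertion.

She should repeat both on silicone-free equipment with 4% v/v hexadecane in pentane, measure G_leak = [I(V) − I(0)]/V before adding protein, and determine g in each composition. The leak's size is unreported, but pore-free membranes on each oil would reveal it.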